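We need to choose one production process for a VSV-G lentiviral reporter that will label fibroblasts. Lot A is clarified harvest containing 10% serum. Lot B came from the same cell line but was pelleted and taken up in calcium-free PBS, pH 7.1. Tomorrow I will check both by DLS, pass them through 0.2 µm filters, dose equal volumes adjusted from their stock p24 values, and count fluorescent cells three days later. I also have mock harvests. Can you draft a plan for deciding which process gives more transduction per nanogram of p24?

The usual approach treats both lots as single 100-150 nm virions that pass freely through a filter. However, this vector self-aggregates when serum protein is scarce relative to virus. Lot B may peak near 400-500 nm and leave around half its p24 on the membrane, making a good process look poor. Undiluted lot A may also be partly clustered.

1. Run unfiltered vector, diluent and identically processed mocks at fixed attenuation and measurement position. Filter only the buffer, and inspect correlation curves alongside histograms.
2. Calculate R = aggregate peak intensity / free-virus peak intensity. Large particles dominate scattering, so R does not count particles.
3. Do the decisive test by titrating serum up to 10% into each lot, both neat and at several dilutions, including tenfold. Count carried-over serum and stay below pH 7.4. R should fall as serum per virion rises, whereas buffer alone will not break up clusters. Dispersed vector appears near 60-100 nm, overlapping serum aggregates, with free protein near 10 nm.
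4. Filter spare aliquots at 0.2 µm, because serum's own scattering also lowers R. Dispersed samples keep their signal, while aggregated ones lose the large peak.
5. Before calling that peak debris, check whether anti-VSV-G antibody and magnetic beads remove it.
6. If one peak near 200 nm appears and free protein vanishes, suspect serum and calcium above pH 7.4, as in medium left in air. Test whether EDTA prevents it, and include virus-free medium.
7. Bring both lots to the same serum-to-virus ratio, pH, calcium level and standing time. Remeasure p24 and transduce from those aliquots, since both readouts depend on aggregation state. Divide transducing units by nanograms of p24 to rank the processes.

These approximate sizes come from one laboratory's material, so let your own titration set the conditions.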